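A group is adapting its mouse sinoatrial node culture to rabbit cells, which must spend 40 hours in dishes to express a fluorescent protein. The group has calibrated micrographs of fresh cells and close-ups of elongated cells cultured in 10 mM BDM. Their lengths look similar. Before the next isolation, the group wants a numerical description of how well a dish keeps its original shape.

Suppose a fraction p of cells are spindles of mean length S, and the rest are rounded, with mean length R. The population mean is L = pS + (1 − p)R.

Rounding lowers p and therefore L, even if S never changes. Close-ups of elongated cells estimate only S, so they can look identical whether spindles are common or rare.

Estimating p requires sampling regardless of appearance. Image random, wide fields at 0 and 40 hours, and calculate p = elongated cells / all cells, including rounded ones. Report 100p alongside midline length, specifying L or S. Detached cells leave the denominator, so also record cells per field.

In adult mouse cells, expect p and L to fall in BDM, as in unsupplemented medium. Both hold in 20 µM (S)-nitro-blebbistatin, while about 6.5 µM blebbistatin holds length with a small spindle loss. That evidence is limited, laboratories disagree, and doses may not transfer to rabbits. Therefore, split each rabbit isolation among the candidates and an unsupplemented control, and measure both quantities.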